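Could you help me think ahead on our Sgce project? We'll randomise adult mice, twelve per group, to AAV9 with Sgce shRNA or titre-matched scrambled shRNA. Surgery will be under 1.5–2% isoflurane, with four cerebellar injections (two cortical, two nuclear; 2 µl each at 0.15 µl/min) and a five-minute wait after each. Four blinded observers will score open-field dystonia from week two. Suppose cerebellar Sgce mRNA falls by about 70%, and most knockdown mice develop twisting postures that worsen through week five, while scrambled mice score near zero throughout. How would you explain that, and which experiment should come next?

The best explanation would be that the adult cerebellum needs ε-sarcoglycan for normal motor control, and that losing it there is enough to cause dystonia without any developmental defect. Next, I would run a rescue with shRNA-resistant Sgce, alongside a second shRNA targeting a different part of the transcript.

Eight microlitres is a lot for a mouse cerebellum, so injection injury is worth a thought. However, the scrambled mice receive the same anaesthesia, needle tracks, volume and viral load, and they score near zero. Surgical damage should also appear early and then stabilise or improve, whereas worsening through week five fits rising AAV expression and gradual protein loss. Injury therefore doesn't explain the difference.

For the follow-up, keep total vector dose matched, score blind as before, and confirm knockdown and restoration at the protein level. If the second hairpin reproduces the postures and resistant Sgce prevents them, you have tied the phenotype firmly to the gene. You can then record from Purkinje cells and cerebellar nuclei in awake mice to look for irregular firing.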